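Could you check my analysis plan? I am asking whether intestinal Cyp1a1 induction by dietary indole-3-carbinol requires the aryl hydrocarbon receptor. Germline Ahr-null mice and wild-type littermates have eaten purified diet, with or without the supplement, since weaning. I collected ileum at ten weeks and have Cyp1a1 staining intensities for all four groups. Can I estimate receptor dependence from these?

Yes, use the groups you have. Feeding history misleads when a ligand induces its target before the receptor is deleted, because lingering expression can pass for receptor independence. That calls for withholding the ligand until after deletion. Your nulls have lacked the receptor since conception, so it never induced anything that could linger.

Subtract unsupplemented from supplemented signal within each genotype, then calculate 1 − (null induction / wild-type induction), treating each mouse as one replicate. Any reproducible, specific induction in the nulls can be read as occurring without the receptor.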